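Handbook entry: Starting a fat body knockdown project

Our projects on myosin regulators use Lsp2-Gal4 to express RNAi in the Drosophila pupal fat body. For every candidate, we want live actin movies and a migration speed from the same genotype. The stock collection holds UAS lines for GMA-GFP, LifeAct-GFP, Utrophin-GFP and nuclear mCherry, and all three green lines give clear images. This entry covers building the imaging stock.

The usual shortcut is to take GMA-GFP because it looks good and has been used in these cells. However, it alters speed without the thick bundles and rings that give away Utrophin-GFP, which slows cells.

1. Build the stock with LifeAct-GFP, because it does not significantly change speed here.
2. Express nuclear mCherry with and without it, so that speed can be measured independently of actin labelling.
3. Film about 20 pupae per genotype by widefield for three hours, from 16 hours after puparium formation. Match region and frame interval, since both affect measured speed.
4. Divide path length by duration for corrected nuclear tracks lasting at least 90 minutes. Average per pupa, because animals are the replicates.
5. Calculate bias as reporter speed/control speed − 1, with a confidence interval. Small biases matter, since knockdown effects can be only 15%.
6. Take confocal images every 30 seconds for 20 minutes to confirm rear-peaking waves and a shifting, partial cortical meshwork.
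7. Recheck after changing insertion, fluorophore, driver or tissue, because this preference rests on particular transgenes in one setting.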